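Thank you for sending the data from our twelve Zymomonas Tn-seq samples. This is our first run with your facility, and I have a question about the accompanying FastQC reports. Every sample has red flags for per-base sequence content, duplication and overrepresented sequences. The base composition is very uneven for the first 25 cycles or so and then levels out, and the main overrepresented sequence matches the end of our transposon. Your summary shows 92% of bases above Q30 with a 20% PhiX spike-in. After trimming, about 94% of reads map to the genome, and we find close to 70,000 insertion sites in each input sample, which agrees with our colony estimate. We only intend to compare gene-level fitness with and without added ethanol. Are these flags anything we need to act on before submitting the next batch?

No, these flags are expected for Tn-seq, and you can submit the next batch the same way. FastQC assumes a randomly fragmented library, whereas your reads all begin at a transposon junction.

- The uneven first 25 cycles and the overrepresented sequence both reflect the shared transposon end. The composition levels out where the reads enter genomic DNA.
- High duplication arises because many reads start at the same insertion site. Those counts are your fitness signal, so do not remove duplicates unless your library includes unique molecular identifiers.

The figures that matter are all good: 92% of bases above Q30, 94% mapping and about 70,000 sites, matching your colony estimate. For a genome of roughly 2 Mb, that is about one insertion every 30 bases, which is ample for gene-level comparisons. Keep the 20% PhiX, since it supplies the base diversity needed in the early cycles.

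For the analysis, check that replicates agree on counts per gene, then compare ethanol with untreated cultures grown for a similar number of generations, using a tool such as TRANSIT. Excluding insertions in the outer 5 to 10% of each gene helps, as these may leave it functional. If the experiment spans sequencing batches, include both conditions in each so that batch differences cannot masquerade as an ethanol effect.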